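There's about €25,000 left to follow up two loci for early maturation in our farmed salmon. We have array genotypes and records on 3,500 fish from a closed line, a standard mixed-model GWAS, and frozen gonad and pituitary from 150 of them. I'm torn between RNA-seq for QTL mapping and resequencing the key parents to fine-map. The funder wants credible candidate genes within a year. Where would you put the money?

I'd put most of it into RNA-seq. In a closed line, long haplotypes limit fine-mapping however densely you sequence, whereas expression can point to a gene, and 150 fish is enough for strong cis-eQTLs.

1. Before spending, check whether either peak is vgll3 on Ssa25 or six6 on Ssa09, both known maturation loci. Also test dominance and sex-specific effects, which your standard GWAS could miss.
2. Extract a dozen samples to check for RINs of about 7 or better, and confirm that the 150 include at least 20 to 30 minor allele carriers at each locus.
3. Spend roughly €18,000, subject to quotes, on one tissue from all 150 at about 25 million read pairs each. I'd choose pituitary, or gonad if the fish were uniformly immature or the locus is vgll3. Map expression and splicing QTLs, adjusting for sex, stage and batch, then run colocalisation and allele-specific expression. If a peak is clearly stronger with recessive coding, use those GWAS statistics for colocalisation, since an allele can alter expression additively yet affect the trait only in homozygotes. This is approximate, so check that conditioning on the shared variant removes the peak.
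4. Use about €4,000 to sequence 10 to 12 parents with contrasting haplotypes at 15×, to catch coding and structural variants, and keep the rest for repeats.

I'd switch the money to resequencing and imputation if the RNA is poor, carriers are scarce, or the fish were sampled so late that genotype and maturity can't be separated, since expression would then mostly reflect the consequences of maturation.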